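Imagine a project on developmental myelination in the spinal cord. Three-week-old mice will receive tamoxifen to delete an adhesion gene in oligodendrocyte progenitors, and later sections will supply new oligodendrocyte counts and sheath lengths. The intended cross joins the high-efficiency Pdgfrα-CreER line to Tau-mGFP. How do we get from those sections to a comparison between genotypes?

A cell turns green when its reporter has recombined, in itself or an ancestor, and is being expressed. The image thus depends on both transgenes, and reported specificity with Rosa26-YFP guarantees nothing about another pairing.

In adult motor cortex and corpus callosum, the intended cross yields GFP too extensive to distinguish cells, for unknown reasons. That knowledge comes from one C57BL/6 colony and does not establish what happens in juvenile cord.

Hence a pilot comes first. Include the separate, less efficient Pdgfrα-CreERT2 line, which gives traceable cells in adults. Stain cord for GFP and PDGFRα at day 7 and the endpoint, beside same-genotype littermates given vehicle. Accept only resolvable lineage cells with nearly blank controls.

The driver also deletes the gene, so a weaker one leaves intact progenitors that can conceal a phenotype. Measure deletion independently of GFP, and check production through EdU-positive, CC1-positive counts using the efficient driver without Tau-mGFP, verifying near-complete progenitor EdU labeling at this age. Plan on tracing with the weaker line, and breed cohorts once it passes.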